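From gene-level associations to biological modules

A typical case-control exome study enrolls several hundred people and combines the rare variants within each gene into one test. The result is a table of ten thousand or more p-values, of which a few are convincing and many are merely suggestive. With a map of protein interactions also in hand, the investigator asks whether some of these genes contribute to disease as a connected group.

An underpowered test ranks many causal genes highly without making them significant. HotNet2 can pick these out by their connections, but it spreads too little heat to recover genes that start cold. It therefore behaves as a filter, and the length of its input list is the central decision.

Sort the m p-values in ascending order and calculate q(i) as the minimum of m × p(j)/j over j ≥ i. Retain network genes with q < 0.5. Usually fewer than 20 qualify, in which case retain the 20 best-ranked network genes regardless of significance. Assign them heat −log p, and assign all others zero.

Requiring q < 0.05 sacrifices much of the gain over single-gene testing and may prevent the program from running. Inflections in the local false discovery rate curve give erratic cutoffs. With 50 or 100 heated genes, false positives can outnumber true ones in the output.

Twenty is a working floor supported by simulation, and highly polygenic traits may need more. Check findings by permuting case-control labels and repeating everything, including selection.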